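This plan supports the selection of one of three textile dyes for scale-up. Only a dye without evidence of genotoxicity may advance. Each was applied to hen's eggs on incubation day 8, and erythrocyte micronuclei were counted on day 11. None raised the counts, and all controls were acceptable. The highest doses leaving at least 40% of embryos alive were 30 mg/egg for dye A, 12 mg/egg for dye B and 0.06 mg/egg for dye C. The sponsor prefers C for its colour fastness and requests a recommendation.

Dye C was capped by toxicity at 0.06 mg/egg, well below 1 mg/egg. Day-8 embryos can die at doses too small to induce micronuclei, so its negative cannot yet support selection. Dosing a day later can allow roughly two to ten times as much compound and reveal a missed genotoxin. The negatives for A and B stand, and C will be retested as follows.

1. Range-finding will be repeated with a single day-9 application onto the inner shell membrane, extending beyond 0.6 mg/egg if solubility permits. Reusing the original doses would waste any added tolerance.
2. At least three doses will be tested up to the new limit, set by solubility, 40% viability or the 100 mg/egg ceiling. Solvent and positive controls will be included, with up to 18 eggs at toxic doses.
3. Blood will still be collected on day 11, and 1,000 erythrocytes will be scored in each of six viable eggs per group.
4. Each count x will be converted to √x + √(x+1) before averaging. The solvent mean must not exceed its historical mean plus two standard deviations. The positive control must reach its own historical mean minus two standard deviations.
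5. A mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05), will be flagged. A positive call also requires the increase to exceed the historical range and be dose-dependent or reproducible.

Repeated application on days 8, 9 and 10 will not be used, since its larger cumulative dose brings no demonstrated gain in detection. Support for day-9 dosing comes from few compounds, so the new range-finder will establish whether C is actually better tolerated.

C will be recommended if the retest is valid and negative. Otherwise, the choice lies between A and B.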